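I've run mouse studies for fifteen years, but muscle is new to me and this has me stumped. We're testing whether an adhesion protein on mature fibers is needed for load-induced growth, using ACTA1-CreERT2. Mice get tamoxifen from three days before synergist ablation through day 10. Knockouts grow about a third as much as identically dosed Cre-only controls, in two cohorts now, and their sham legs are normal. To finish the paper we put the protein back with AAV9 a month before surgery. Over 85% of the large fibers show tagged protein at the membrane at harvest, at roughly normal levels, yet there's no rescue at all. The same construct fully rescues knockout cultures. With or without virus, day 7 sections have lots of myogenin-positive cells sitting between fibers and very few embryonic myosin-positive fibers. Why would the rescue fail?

My best bet is that you're deleting the gene in cells your virus doesn't rescue. Overload makes satellite cells, the muscle stem cells, divide, turn on myogenin and fuse into existing fibers or form new, embryonic myosin-positive ones. ACTA1 switches on as they differentiate, so tamoxifen through day 10 can knock them out too, probably before they fuse. That may not hold in every setting, so check it in your mice. AAV9 transduces resting satellite cells poorly and is diluted as they divide.

Your sections fit cells that differentiate but cannot fuse, which alone can prevent most overload growth, and in culture the construct presumably reaches those cells directly. Less likely, the tagged protein or chosen isoform works in culture but fails in loaded adult fibers.

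I'd proceed in this order:

1. Stain existing day 7 sections for myogenin, your protein and the tag, with dystrophin to outline fibers. I'd expect myogenin-positive cells to have the protein in controls, but neither protein nor tag in virus-treated knockouts.

2. Repeat with five daily tamoxifen doses of about 75 mg/kg, ending four weeks before surgery, alongside your current schedule and matched Cre-only controls. This should spare satellite cell progeny, so restored growth would implicate them. On both schedules, test sorted myogenic cells, including differentiating ones, for recombination around days 3 to 7. Check fiber protein at surgery and harvest, because newly fused nuclei bring intact alleles. If much of it returns, normal growth won't rule out a role in fibers.

3. Give EdU during that overload and count labeled nuclei inside the dystrophin border, using PCM1 to help identify myonuclei. A fusion block leaves labeled cells outside.

4. If growth returns, confirm by deleting with Pax7-CreERT2, which targets satellite cells and should reproduce the defect. For rescue, a Cre-activated transgene would reach the same cells that lose the gene.

If growth stays poor after washout, the fibers probably do need the protein. Include an AAV arm on that schedule, since rescue there would suggest both fusion partners need it. If that also fails, try an untagged construct of the adult muscle isoform.

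Hold off on claiming a mature fiber requirement for now, as this may turn out to be a paper about fusion.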